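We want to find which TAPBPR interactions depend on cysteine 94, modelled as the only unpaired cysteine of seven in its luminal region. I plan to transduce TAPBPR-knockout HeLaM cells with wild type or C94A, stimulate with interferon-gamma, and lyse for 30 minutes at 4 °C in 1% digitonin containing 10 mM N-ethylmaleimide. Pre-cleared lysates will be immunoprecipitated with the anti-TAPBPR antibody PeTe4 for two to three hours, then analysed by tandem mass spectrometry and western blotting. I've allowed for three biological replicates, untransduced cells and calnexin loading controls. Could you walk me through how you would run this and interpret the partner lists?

I would run it as planned, and call a partner C94-dependent if it is consistently recovered with wild type but depleted with C94A, relative to the amount of TAPBPR captured.

That reading would fail if the substitution damaged the whole protein, but this is unlikely. Replacing an unpaired cysteine with alanine removes a single sulfur atom and should leave the three predicted disulfides intact. Your experiment also reports on folding as it goes. Comparable PeTe4 recovery, with retained MHC class I heavy chain and β2-microglobulin, would be good evidence of an intact protein. Global misfolding would be conspicuous as poor recovery, loss of MHC class I and increased chaperone binding, so I would not add a separate folding study.

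Transduce both constructs at similar efficiency, and give both lines and the untransduced knockout the same interferon-gamma treatment, typically for 48 to 72 hours. Process equal cell numbers side by side within each replicate. Add the N-ethylmaleimide fresh, since it blocks free thiols and limits disulfide rearrangement during lysis. Save input samples, keep digitonin in the washes, and divide each immunoprecipitate between mass spectrometry and blotting. Blot the inputs for TAPBPR and calnexin to compare expression and loading.

For the lists, first keep proteins enriched over the untransduced control. Then normalise their intensities to TAPBPR, excluding the peptide containing residue 94, and compare mutant with wild type across the three replicates. Similar recovery means that a partner does not require C94, while a large, reproducible fall means that it does. Give little weight to the disappearance of proteins identified by only one or two weak peptides.

Confirm the best hits on reducing and non-reducing blots. A larger band containing both TAPBPR and the partner, which disappears on reduction and is absent with C94A, would support a disulfide through C94. Dependence without that band would suggest a noncovalent or indirect association.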